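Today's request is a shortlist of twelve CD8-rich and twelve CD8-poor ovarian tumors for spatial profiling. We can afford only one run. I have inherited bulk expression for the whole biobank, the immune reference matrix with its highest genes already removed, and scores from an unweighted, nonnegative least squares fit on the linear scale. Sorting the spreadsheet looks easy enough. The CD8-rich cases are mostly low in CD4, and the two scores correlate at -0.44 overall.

Before ranking anything, I must refit without the genes that top the signature in individual tumors. I'll take the single highest from each specimen, strike that combined set from all specimens and the reference, and rerun. If CD4 and CD8 still correlate at -0.3 or lower, I'll strike the next set, continuing until they clear that line.

My worry is that picking extremes could pick the worst errors. One hugely overexpressed tumor gene can outweigh many good markers in a squared loss, handing CD4's share to CD8 or the reverse. Cleaning the reference alone would miss it. We could spend the entire run on tumors chosen for that gene.

The shortlist will come from the new CD8 scores, provided little of the signature is gone and it still separates the subsets. I'll attach the gene removals and both correlations. Clearing a rough cutoff doesn't show that the ranking improved, so I'll have candidate blocks stained for both subsets before we commit. Should pruning fail or consume the markers, I can offer only a ranking by total T cells.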